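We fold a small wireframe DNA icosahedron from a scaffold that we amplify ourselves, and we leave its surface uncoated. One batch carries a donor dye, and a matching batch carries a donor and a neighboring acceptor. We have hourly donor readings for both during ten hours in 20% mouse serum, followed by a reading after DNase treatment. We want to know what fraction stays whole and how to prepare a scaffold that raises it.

A particle survives only if it both folds correctly and resists cutting. Phosphorothioate linkages, introduced with α-thio-dNTPs during asymmetric PCR, improve resistance but in excess damage folding, possibly by weakening base pairing. Survival must therefore rise and then fall as substitution increases.

To locate the peak, convert donor intensities with and without acceptor into E = 1 − I_DA/I_D. If a fraction f is intact and the rest resembles digested material, E = f·E_initial + (1 − f)·E_digested. Rearranging gives f = (E − E_digested)/(E_initial − E_digested). Because this senses only the dyes' neighborhood, also compare folding with unmodified particles by microscopy and gel.

The balance lies near 15–20%, where ten-hour survival roughly doubles to about half. Folding deteriorates by 35% and is poor at 50%, although the polymerase still works, so choosing by yield overshoots. A larger staple excess does not visibly shift this limit.

Start with 160 µM normal and 40 µM α-thio-dNTP per base. The peak has been located only roughly, so test 0, 10, 15, 20 and 35% in one serum lot and select by folding and f.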